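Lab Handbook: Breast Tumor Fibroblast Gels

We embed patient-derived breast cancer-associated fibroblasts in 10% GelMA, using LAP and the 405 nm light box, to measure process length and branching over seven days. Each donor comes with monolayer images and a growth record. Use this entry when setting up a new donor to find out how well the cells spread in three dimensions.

1. Before detaching, give cells two hours at 37 °C in medium containing 5 mM N-acetylcysteine. Direct embedding risks death, because even low LAP and light doses generate radicals.
2. Wash with PBS three times, because antioxidant carried into GelMA can inhibit crosslinking.
3. Harvest, embed and cure promptly, while cells remain partly protected.
4. Include untreated gels, since this pancreatic stellate cell procedure needs validating for breast fibroblasts.
5. On day 7, run live/dead staining before scoring networks, because a donor's apparently poor spreading may really be cell death.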